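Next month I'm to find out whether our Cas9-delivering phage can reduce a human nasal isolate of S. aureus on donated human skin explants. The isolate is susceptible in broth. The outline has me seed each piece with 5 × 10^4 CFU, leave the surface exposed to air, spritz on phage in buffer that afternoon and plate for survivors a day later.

I can't count on that spritz. On mouse skin, Cas9 phage sprayed in plain liquid produces no detectable kill even at 500 particles per bacterium, while the same amount swabbed on in hydrogel cuts viable counts. Whether human skin and our isolate behave likewise is an open question, but that's no reason to trust buffer, and gel is cheap. I'll find out by comparing 24-hour counts against non-targeting phage in identical gel. Before touching dose or construct, I'll swab on 2.5 × 10^7 particles per piece in hydrogel.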